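Two yeast strains that both grow with a splicing reporter are easily assumed to splice equally well. Yet growth takes so little spliced product that a defective strain can pass. With a reporter of intermediate strength, a protein blot exposes the gap. In general, an undemanding test stays positive through a substantial loss of function.

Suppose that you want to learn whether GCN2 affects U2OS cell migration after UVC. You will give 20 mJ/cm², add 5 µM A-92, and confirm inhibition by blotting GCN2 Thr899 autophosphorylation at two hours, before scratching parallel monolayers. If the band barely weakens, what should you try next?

This confirmation may also be a test that a remnant of activity can pass.

| Role | Yeast | U2OS |
|---|---|---|
| Reduced activity | Splicing | GCN2 kinase |
| Easily satisfied output | Growth | Possibly Thr899 |
| Revealing output | Reporter protein | Phosphorylated substrate, eIF2α |

The explanation is unproven for GCN2, but you risk abandoning a working drug or adding too much. Unlike the yeast case, no new construct is needed. There is also an extra hazard, since around 20 µM A-92 can raise phospho-eIF2α unaided.

A-92 can stop substrate phosphorylation while sparing Thr899. Not every lab finds this, so test it next. Run vehicle and twofold steps from 1.25 to 20 µM, with and without UVC, and measure Ser51-phosphorylated over total eIF2α. For migration assays, use the smallest dose that abolishes the induced rise and leaves unstressed cells at baseline.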